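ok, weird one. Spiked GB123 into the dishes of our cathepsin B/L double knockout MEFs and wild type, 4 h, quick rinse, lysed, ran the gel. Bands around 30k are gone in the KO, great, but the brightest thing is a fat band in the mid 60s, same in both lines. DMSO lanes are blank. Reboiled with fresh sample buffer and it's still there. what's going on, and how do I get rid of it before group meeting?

That's most likely serum albumin from the medium, since a quick rinse leaves plenty behind. GB123 can label it without using its warhead, and the signal survives SDS-PAGE, so reboiling won't help.

Repeat in serum-free medium: wash twice, label for 1 to 2 h at your usual concentration, then wash three times with PBS. Scrape and pellet the cells and lyse in a fresh tube, since albumin sticks to the dish. If you need serum, the washes and transfer should still remove most of it. Quenched GB119 gives much less albumin signal, but may miss cathepsin B. Run a little complete medium incubated with GB123 alongside, where a matching band would confirm the source. If you have the inactive amide control GB125, expect that band but no cathepsins.

If there's no time before group meeting, show the full gel with the band marked as probable albumin, and quantify only the cathepsin bands. Your knockout result still stands.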